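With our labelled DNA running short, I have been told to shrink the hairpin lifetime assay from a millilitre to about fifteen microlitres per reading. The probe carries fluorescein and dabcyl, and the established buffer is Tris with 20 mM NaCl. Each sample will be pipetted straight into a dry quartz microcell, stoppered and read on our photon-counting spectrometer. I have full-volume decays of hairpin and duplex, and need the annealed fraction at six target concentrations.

Does going smaller call for a different buffer? It would if I were dispersing the sample in perfluorodecalin/perfluorooctanol, where low salt can skew a hairpin's decay and I would begin at 150 mM NaCl. Here the solution sits in quartz and touches no oil, so this remains a cuvette measurement.

I will stay at 20 mM NaCl. After aligning the small cell, I will take the normal buffer blank and instrument response, then fit each of the six decays as a weighted sum of my existing normalised references. The duplex weight gives the annealed fraction.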